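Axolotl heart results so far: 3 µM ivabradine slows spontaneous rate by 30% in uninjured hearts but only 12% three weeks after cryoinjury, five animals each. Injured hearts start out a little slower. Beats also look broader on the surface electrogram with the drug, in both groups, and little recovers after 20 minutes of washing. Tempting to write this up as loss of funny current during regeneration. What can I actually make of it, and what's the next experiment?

You can say that injured hearts appear less sensitive to ivabradine, but not yet that they have lost funny current. At 3 µM, ivabradine also blocks mammalian hERG substantially, and can affect sodium channels. Your broader beats could reflect either, or simply the slower rate, and IKr block can itself slow a pacemaker. Poor washout is typical of ivabradine and doesn't distinguish these.

Reduced funny current remains plausible, and would fit the slower baseline. However, injured hearts might instead differ in IKr dependence or be driven from another pacemaker site. If you injured the ventricle, you also need to explain a change in the distant sinus venosus.

Start with the traces you have. Plot each animal's absolute rate before and after drug, and compare groups with baseline as a covariate, since five each is thin. Confirm that every atrial beat conducts, because AV block can masquerade as slowing. Then measure QRS width and QT separately. A wider QRS suggests slowed conduction, while a longer QT alone suggests delayed repolarisation.

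Next, compare sham and injured hearts using about 2 mM caesium, which blocks funny current quickly and reversibly, although it also affects inward rectifiers. After washout, apply 0.3, 1 and 3 µM ivabradine, allowing 20 to 30 minutes each to reach a plateau. Record spontaneous atrial rate, then pace briefly at a fixed rate to measure QRS and QT. In separate hearts, try 1 µM E-4031, followed by ivabradine on top. Hold temperature constant, include vehicle time controls, and size the groups from your present variance, probably eight to ten each.

If injured hearts respond less to both caesium and low-dose ivabradine, and the difference survives IKr block, you have a good case for a smaller funny current contribution. If E-4031 reproduces the broadening and the group difference, pursue IKr instead. To claim actual loss of current, you would need voltage clamp of sinus venosus cells, with HCN4 expression as support.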